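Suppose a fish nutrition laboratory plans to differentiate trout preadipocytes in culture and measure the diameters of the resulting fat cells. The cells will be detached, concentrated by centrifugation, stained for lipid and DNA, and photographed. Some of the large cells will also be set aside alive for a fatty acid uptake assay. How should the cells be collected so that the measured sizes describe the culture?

Let N(d) be the number of cells of diameter d in the suspension, and let r(d) be the share reaching the fraction you keep. The photographs sample n(d) = r(d) × N(d). They represent the culture only if r is about equal across sizes.

Skimming the surface assumes that r is near one there for adipocytes, because those from tissue float. In culture it can be near zero. Mouse OP9 cells induced for six days pellet at every stage, although mouse ear mesenchymal cultures yield floating adipocytes. The cause of this difference is unknown, so r has to be measured for trout.

First obtain N(d) by counting and sizing a well-mixed, unspun aliquot. Next, spin a small sample normally and obtain n(d) separately for its surface, supernatant and pellet. Count nucleated, lipid-rich cells, and grade maturity using both diameter and droplet appearance. Scale all counts to the same starting volume and calculate r(d) = n(d)/N(d). The three values locate each size class, and a sum clearly below one reveals loss.

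Sorting the live cells multiplies r by another recovery factor. For large OP9 cells, rough estimates make this about one half in a fluorescence sorter with a 100 µm nozzle at 10 psi, and above nine tenths with suitable deterministic lateral displacement, where micropillars steer large cells aside. That favours the array.

Its cutoff must be calibrated with trout cells. In OP9, a 19 µm cutoff comes from a fabricated 42 µm gap and a one-fifteenth row shift, using stirred, filtered input in medium with 16% Optiprep. The price is a custom chip, modestly lower viability after three hours, and roughly fortyfold dilution. OP9 can be reconcentrated by gentle spinning, but measure r again before relying on that here.

For the size distribution, therefore, include every fraction containing adipocytes. For the uptake assay, harvest and wash those that float, and size-sort those that pellet.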